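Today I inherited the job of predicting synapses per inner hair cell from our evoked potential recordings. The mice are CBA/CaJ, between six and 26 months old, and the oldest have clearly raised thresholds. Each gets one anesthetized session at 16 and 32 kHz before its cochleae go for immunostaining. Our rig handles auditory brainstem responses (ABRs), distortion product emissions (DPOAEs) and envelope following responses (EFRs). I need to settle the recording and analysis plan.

Most people would begin with ABR wave 1 at 80 dB SPL, hoping that a loud tone sidesteps the failing outer hair cells. For diffuse age-related loss, though, 60 dB SPL generally predicts better despite the spread in thresholds. I can expect an error near two synapses, and about half a synapse more at 80. Nobody is certain why. Loud tones recruit distant parts of the cochlea, and missing fibers may matter more for softer sounds.

So my first priority is a clean wave 1 at 60. I'll try the oldest ears early, and if the peak is hard to see, I'll average longer before turning anything up. Spare minutes go to 70 and 80, each analyzed separately. Collapsing them into a growth slope should buy me nothing.

Next I'll pair each amplitude with the count from the same frequency region and fit synapses = b0 + b1 × amplitude + b2 × DPOAE. The last term can be emission threshold or emission level at L2 = 40 dB SPL. It barely helps wave 1, but any EFR model should keep it.

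Do I need an EFR at all? Probably not, since the best one performs about like the 60 dB ABR, and combining them gains little. If we include it, I'll use a 70 dB SPL carrier with full-depth, 1000 Hz rectangular modulation and a 25% duty cycle. The predictor is 20 log10 of the summed amplitudes at 1, 2, 3, 4 and 5 kHz, without normalizing to the noise floor.

Finally, I'll calculate root-mean-square error by repeated ten-fold cross-validation, holding out whole animals and letting only the training folds choose the level. That is my check on advice with a fairly slim evidence base. I want improvement over intercept-only and DPOAE-only fits, and I'll plot residuals against threshold, frequency and any exposure history. I'll also mark the equation as unsuitable for fresh focal noise lesions, where it would overestimate surviving synapses.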